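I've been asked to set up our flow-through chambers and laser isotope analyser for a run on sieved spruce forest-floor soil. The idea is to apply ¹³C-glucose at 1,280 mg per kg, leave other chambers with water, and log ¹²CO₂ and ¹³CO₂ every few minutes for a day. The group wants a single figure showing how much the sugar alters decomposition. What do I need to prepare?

The analyser will give me a beautifully resolved carbon curve, but the soil and dose are exactly those where native respiration sinks while gross nitrogen mineralisation jumps severalfold. Logging more often won't show me the nitrogen. I think it likely that the cells are stripping it from organic matter, with reuse of their own nitrogen the runner-up, so my curve might give the wrong impression of breakdown.

I need soil I can destroy, then. I'll keep three extraction sets under the chamber conditions, in triplicate, covering water, the big dose and a realistic one. Everything, chambers included, gets matching moisture and 3.2 mg N per kg as ¹⁵NH₄Cl.

KCl extractions at 0, 4 and 24 hours will give me ammonium, M, and its ¹⁵N excess, E, provided the pool doesn't run out. I must check that. My rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

I'll tell the group to expect two figures, carbon and nitrogen, each relative to water. If they point opposite ways, I won't merge them into a verdict on decomposition.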